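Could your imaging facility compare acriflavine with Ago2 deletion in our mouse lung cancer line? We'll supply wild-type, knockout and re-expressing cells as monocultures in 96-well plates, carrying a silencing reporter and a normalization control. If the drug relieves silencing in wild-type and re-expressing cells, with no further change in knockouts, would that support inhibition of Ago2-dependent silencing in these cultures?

Substituting a compound for a deletion can mislead when the compound reaches additional cell types. In mice, acriflavine can pass these controls yet halve tumor leukocytes and work without adaptive immunity, whereas deletion triples them and requires it. Results vary among labs, so immune claims in animals need direct checking.

That discrepancy requires a host immune system, however. Your wells contain only cancer cells, so drug and deletion act on the same population, and your conclusion concerns the pathway you measure.

Yes, that pattern would support your reading. Send the plates with the usual vehicle wells, and we'll run our standard dose series and report normalized signal for each line.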